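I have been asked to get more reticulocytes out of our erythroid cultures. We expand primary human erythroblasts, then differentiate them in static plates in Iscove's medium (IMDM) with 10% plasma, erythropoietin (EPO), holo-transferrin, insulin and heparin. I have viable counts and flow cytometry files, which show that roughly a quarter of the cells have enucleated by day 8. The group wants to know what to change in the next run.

My first change should be the basal medium. IMDM's nutrient and salt concentrations differ from those in blood, and 10% plasma does not compensate, so adjusting supplements would leave a likely limitation in place. In human plasma-like medium (HPLM), I can expect about twice the day 8 enucleation, and more cells too. That expectation comes from one laboratory, so I will check it here.

1. I will split erythroblasts from at least three donors between IMDM and HPLM, matching supplements, seeding density and feeding.
2. Both will receive 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO. Cells grow with 1% serum, but enucleation declines below 2%. Insulin and heparin add no yield with serum. If we keep 10% plasma instead, it needs 4 U/mL heparin to prevent clotting.
3. I will refresh the medium on days 3 and 6. EPO is needed only for the first three days, while serum and transferrin must remain through day 6.
4. Around day 8, I will count viable cells, excluding extruded nuclei under about 7 µm. I will score CD235a-positive, DRAQ5-negative cells as enucleated and confirm this on cytospins.
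5. I will choose the condition and harvest day by yield per input erythroblast: viable cell count × enucleated fraction ÷ cells seeded. Numbers plateau at days 6–8 while the percentage keeps rising, so I need both measurements.

If we later drop serum, I must replace its cholesterol or viable counts will fall within three days. Either 10 µg/mL low-density lipoprotein or 2.5 µM cholesterol solubilized with 0.1 mg/mL methyl-β-cyclodextrin should give similar or slightly lower yields.

Until the comparison is done, I will report our rate as specific to IMDM on day 8 and name the base as a likely limitation. Longer IMDM protocols can reach high enucleation, so I will not call it a ceiling.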